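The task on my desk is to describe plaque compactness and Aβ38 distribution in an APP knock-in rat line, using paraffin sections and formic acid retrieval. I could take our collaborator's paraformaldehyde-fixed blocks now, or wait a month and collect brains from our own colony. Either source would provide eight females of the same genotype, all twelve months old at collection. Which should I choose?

Mismatched cohorts would be the usual concern, but age, sex and genotype are the same. The real difference is that one route locks in a preservation method before I know whether it suits the specimen. Fragile structures can be reshaped by subsequent processing, and with only one preparation I cannot tell their native form from damage.

In knock-in mice, paraformaldehyde plus formic acid can leave plaques diffuse and Aβ38 smeared or missing, probably because quickly deposited material is poorly fixed. For rats this is only a suspicion, but the blocks might lead me to report falsely loose, Aβ38-poor plaques.

I will wait for our animals. Bouin's and Davidson's fluids give solid plaques in mice, so I will pilot Bouin's against paraformaldehyde in opposite hemispheres, starting with a day's immersion and checking penetration in the larger brain. Both sides will get identical retrieval, Aβ38/Aβ42 labelling and imaging. If Bouin's gives firmer edges or more Aβ38, I will use it for the description.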